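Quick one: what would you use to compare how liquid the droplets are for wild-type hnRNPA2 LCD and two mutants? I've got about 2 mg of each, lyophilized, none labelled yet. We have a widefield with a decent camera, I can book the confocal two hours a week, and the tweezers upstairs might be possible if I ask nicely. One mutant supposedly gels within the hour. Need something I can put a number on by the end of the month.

I'd film droplet fusion on the widefield. It needs no label, uses little protein, and lets you follow ageing without booking anything.

Dissolve each protein in 8 M urea to about 1 mM, spin it hard and check A280. Dilute about fiftyfold to start, giving 20 µM, and find one condition where all three form droplets with matched pH, salt, residual urea and temperature. If even fresh wild type gives tiny droplets that stick without merging, try less protein before more, since sticky domains can sometimes stall when too concentrated. At 20 µL per sample, you have plenty. Use sealed, PEG- or Pluronic-passivated chambers, because sticking to glass can look like gelling.

Record in brightfield at 60x or 100x and 50 to 100 frames per second, slowing down for sluggish samples. Fit each fusing pair's aspect ratio to an exponential decay, then plot relaxation time against final radius. The slope is your number, the inverse capillary velocity, or viscosity over surface tension. Aim for about 20 events per time window in three independent samples, at roughly 5, 30 and 60 minutes. Also score the fraction of contacts that round up within a fixed time, so the gelling mutant still gives a number once it stops fusing. Try that mutant first, since it sets your schedule.

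Use the confocal for FRAP if fusions are too fast or rare, or you want a second measure. Label a little protein with an NHS dye at the N-terminus, in amine-free buffer with guanidine instead of urea, and mix it in at about 1%. Report half-time and mobile fraction at matched droplet age and bleach size. Order the dye now so it's there if needed.

I'd only ask for the tweezers if you need controlled collisions or actual viscoelastic moduli, as setup could eat your month.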